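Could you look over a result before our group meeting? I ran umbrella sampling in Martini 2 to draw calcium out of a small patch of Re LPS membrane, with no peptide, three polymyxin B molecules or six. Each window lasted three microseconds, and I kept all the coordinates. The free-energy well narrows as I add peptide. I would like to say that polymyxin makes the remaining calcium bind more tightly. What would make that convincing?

Most people would check histogram overlap and add replicas. Both tests can pass while the conclusion is backwards. Calcium-depleted LPS headgroups can freeze in Martini 2, water included, and added peptide can make that happen with less calcium removed. Your replicas might agree because they all freeze.

Use the trajectories you already have.

1. From each window's last microsecond, make separate time-averaged lateral maps of calcium, core sugars and headgroup water. Look for blur turning into sharp spots, especially in water.
2. From those frames, plot the mean root mean square fluctuation of the lipid A phosphates against calcium density. Use unbiased, peptide-free LPS as your reference.
3. Shade each profile wherever spots accompany reduced fluctuation, and interpret only the range left unshaded in all three.

If nothing remains, or the narrowing follows the shading, tell your group that binding cannot be separated from freezing. Then apply the same checks to atomistic runs with and without peptide. Freezing is only a suspected artifact, since polymyxins also order real LPS.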